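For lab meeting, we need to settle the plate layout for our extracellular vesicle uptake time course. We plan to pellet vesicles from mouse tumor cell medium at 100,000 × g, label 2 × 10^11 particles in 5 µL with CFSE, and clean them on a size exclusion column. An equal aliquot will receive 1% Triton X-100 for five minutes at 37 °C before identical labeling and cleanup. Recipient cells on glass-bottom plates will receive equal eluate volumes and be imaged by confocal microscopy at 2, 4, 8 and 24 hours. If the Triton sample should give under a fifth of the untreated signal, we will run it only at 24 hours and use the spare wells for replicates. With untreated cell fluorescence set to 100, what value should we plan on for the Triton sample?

The tempting value is near zero, because 1% Triton usually dissolves vesicles and the column should then separate labeled soluble protein and free dye from the vesicle fraction. However, solubilization depends on the ratio of detergent to lipid, and this sample is extremely concentrated.

At 1%, a 5 µL sample contains about 50 µg of Triton, or 50 µg ÷ 625 g/mol = 80 nmol. Assuming 100 nm vesicles and 0.65 nm² per lipid, each bilayer holds roughly 2 × 4π × 50² ÷ 0.65 ≈ 10^5 lipids. The aliquot then contains 2 × 10^11 × 10^5 = 2 × 10^16 lipids, and dividing by 6 × 10^23 gives about 33 nmol. That allows only 80 ÷ 33 ≈ 2.4 detergent molecules per lipid.

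This ratio is marginal even for fluid membranes, and vesicles rich in cholesterol and sphingomyelin are more resistant. Smaller particles or a lower lipid content would help, but five minutes at 37 °C cannot make up for insufficient detergent. Much of the material could survive and elute normally.

Even complete lysis would not guarantee darkness. A 100,000 × g pellet can contain protein aggregates, which may resist Triton, bind CFSE, elute early and enter cells. A bright Triton sample could therefore mean either surviving vesicles or nonvesicular uptake.

Conversely, permeabilization could release luminal proteins and the esterases that activate the dye, lowering signal without full lysis. This argues for some reduction, but not reliably for a fall below a fifth. Detergent toxicity is a smaller concern after column cleanup.

The planning value should be about 60, with the Triton sample kept at all four time points. That figure is a judgment rather than a calculation, and anything from 20 to 100 would be unsurprising, but exceeding the cutoff appears more likely than not. Before plating, particle counts in treated and untreated eluates should be compared, alongside a detergent-only blank, to establish whether this control actually removes the particles.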